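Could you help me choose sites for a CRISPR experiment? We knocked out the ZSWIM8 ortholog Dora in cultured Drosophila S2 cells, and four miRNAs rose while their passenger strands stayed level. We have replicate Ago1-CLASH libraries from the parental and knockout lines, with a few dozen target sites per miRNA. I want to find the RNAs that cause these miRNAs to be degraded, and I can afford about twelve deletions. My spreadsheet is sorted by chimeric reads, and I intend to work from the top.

Go ahead with that order. It would worry me in mammalian material, where ordinary targets supply most chimeras and real triggers can lie far down the list. There I would filter on pairing and conservation, then rank by the binding energy of the miRNA's 3′ region. You are using cultured fly cells, however, where triggers are often the most abundant chimeras. Some fly triggers also need little 3′ pairing, so strict mammalian filters could remove them.

Take the three most abundant seed-matched sites for each miRNA, and confirm that they appear across replicates. Delete each endogenous site and measure the miRNA alongside its passenger strand. Losing a trigger should raise only the miRNA.

Next, compare each deletion with and without Dora. If removing Dora raises the miRNA further, suspect a second trigger and combine deletions.

Experience differs among labs, so check that any established trigger expressed in your line sits near the top for its miRNA. If it does, order the guides from your spreadsheet as it stands.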